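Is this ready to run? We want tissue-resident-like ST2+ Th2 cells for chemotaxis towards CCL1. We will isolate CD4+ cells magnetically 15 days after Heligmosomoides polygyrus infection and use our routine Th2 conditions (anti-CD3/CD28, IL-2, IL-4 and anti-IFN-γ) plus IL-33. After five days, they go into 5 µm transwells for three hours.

Your routine conditions were built to start a response, whereas your cells will arrive two weeks into one. A protocol borrowed from another stage can keep cells growing while steering them away from the intended state.

After this infection, anti-CD3/CD28 does exactly that, by an unexplained route. It leaves a smaller fraction and a smaller total of ST2+ cells, and IL-33 barely compensates. You would mostly be measuring the migration of other cells and attributing it to tissue-like ones.

Change the culture first. Remove anti-CD3/CD28, skip the unneeded IL-4 and anti-IFN-γ, and give only 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Seed at 0.5 million cells/mL on uncoated plastic for five days. Before loading the transwells, stain for ST2 and for the CCL1 receptor, CCR8, both of which should have risen.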